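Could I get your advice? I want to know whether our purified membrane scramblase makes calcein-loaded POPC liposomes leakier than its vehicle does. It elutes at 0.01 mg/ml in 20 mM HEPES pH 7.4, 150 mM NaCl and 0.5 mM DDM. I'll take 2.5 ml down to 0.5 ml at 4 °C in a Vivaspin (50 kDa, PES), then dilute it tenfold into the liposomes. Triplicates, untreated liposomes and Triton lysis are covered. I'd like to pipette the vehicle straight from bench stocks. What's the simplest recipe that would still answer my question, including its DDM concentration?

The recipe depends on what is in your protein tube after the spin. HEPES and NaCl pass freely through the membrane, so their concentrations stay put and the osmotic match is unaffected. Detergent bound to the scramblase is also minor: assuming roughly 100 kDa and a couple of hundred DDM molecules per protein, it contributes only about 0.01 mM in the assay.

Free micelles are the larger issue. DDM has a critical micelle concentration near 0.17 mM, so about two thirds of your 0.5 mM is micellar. Does a micelle of around 70 kDa actually stay behind your membrane? A nominal cutoff describes stable macromolecules, whereas micelles continually exchange their molecules, so I can't assume that it does. Reasoning stops there, and the answer comes only from experimental measurement. Retention depends strongly on the device and the starting concentration. Near 0.5 mM, DDM tends to accumulate about threefold during a spin like yours on 50 kDa regenerated cellulose or 30 kDa PES, but passes essentially freely through 50 kDa PES. Your retentate should therefore remain near 0.5 mM, and a vehicle made up to 2 mM would risk masking the protein's effect.

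Make 20 mM HEPES pH 7.4, 150 mM NaCl and 0.5 mM DDM from your stocks and dilute it tenfold, giving 0.05 mM in the assay. This behaviour is documented for few products, so if protein and vehicle differ only slightly, measure DDM in the retentate before crediting the scramblase.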